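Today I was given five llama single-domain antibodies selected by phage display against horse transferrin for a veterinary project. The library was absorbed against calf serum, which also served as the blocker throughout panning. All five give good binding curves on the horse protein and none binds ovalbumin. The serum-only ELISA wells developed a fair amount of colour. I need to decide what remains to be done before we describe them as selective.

Absorbing a library against serum does not guarantee that binders to serum proteins are gone. Calf serum contains bovine transferrin, and those coloured wells could reflect clones that bind it as tightly as the horse protein. Ovalbumin cannot reveal that. I will therefore test purified bovine transferrin first, using the same concentration series, orientation and fitting model as for the target. Then I will calculate Kd(bovine)/Kd(horse) for each clone, where a ratio near one means no discrimination. Until then, I must treat the absorption as unverified.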